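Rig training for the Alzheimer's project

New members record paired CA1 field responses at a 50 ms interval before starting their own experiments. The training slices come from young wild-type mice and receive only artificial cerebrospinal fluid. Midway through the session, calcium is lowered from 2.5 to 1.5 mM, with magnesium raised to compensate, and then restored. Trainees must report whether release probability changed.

Use the ordinary paired-pulse interpretation. Extra care is needed in amyloid-exposed tissue, where an unchanged ratio can accompany altered release. Resting receptor desensitization is one unreplicated explanation, and labs' findings on desensitization are mixed, so check such tissue by imaging. These slices have neither added nor overproduced amyloid, so that concern does not apply.

1. Record a stable baseline for at least 10 minutes, because drift can resemble a treatment effect. Keep stimulation below population spike threshold so that slopes remain interpretable.
2. Switch solutions and wait for a plateau, since calcium takes time to equilibrate within the slice.
3. Check that the fiber volley is steady, because recruiting fewer axons also shrinks the response.
4. Divide the mean second slope by the mean first slope in each condition. Averaging first prevents unusually small first responses from inflating the result.
5. Restore the original solution, because recovery distinguishes the calcium effect from rundown.
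6. Report a reversible rise in the ratio with a smaller first response as evidence of reduced release probability, as expected when less calcium enters the terminals.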